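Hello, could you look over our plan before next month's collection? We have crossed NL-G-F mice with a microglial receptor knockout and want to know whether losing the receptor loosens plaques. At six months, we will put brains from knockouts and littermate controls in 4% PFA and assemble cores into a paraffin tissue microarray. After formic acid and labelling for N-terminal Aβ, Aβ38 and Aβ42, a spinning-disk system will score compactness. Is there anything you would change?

I would change the fixative. Unlike human plaques, knock-in plaques can turn hazy after PFA and formic acid, with Aβ38 smeared or lost, so even your controls may look loose. Sharing a slide will not prevent that.

Perfuse both genotypes with PBS and immediately immerse in Bouin's or Davidson's fluid for one day to obtain solid plaques. Retain your retrieval step. Since the evidence is qualitative and your cross needs piloting, include PFA-fixed opposite hemispheres from a few mice per genotype. Image everything identically, and attribute no fixative-dependent looseness to the knockout.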